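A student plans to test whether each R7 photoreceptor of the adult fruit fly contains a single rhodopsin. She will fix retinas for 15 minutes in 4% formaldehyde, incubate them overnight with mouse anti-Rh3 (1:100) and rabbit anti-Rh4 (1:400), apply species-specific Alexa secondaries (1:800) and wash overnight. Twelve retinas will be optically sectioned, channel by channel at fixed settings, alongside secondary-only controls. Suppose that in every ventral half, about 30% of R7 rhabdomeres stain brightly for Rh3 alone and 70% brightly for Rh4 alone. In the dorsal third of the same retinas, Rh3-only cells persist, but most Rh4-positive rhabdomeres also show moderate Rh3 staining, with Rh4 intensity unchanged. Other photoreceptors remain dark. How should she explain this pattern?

I start with the protein itself. Rhodopsin is made in the R7 cell body and delivered to its own rhabdomere, where fixation holds it in place. Any left in the cell body goes uncounted, and any masked by fixation stains weakly, but these losses would hide co-expression. They would not add Rh3 to an Rh4 cell.

Next come the antibodies, and I wonder whether anti-Rh3 could also bind the related Rh4. Secondary-only controls would not reveal that. However, the ventral Rh4 cells contain just as much Rh4, sit in the same antibody solution and show no Rh3 signal. Cross-reaction strong enough to give moderate dorsal staining would stain them too. General stickiness or poorly washed-out antibody fits no better, since the other photoreceptors stay dark. Uneven penetration is also unlikely, because ventral Rh3 cells stain brightly.

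Finally I follow the light to the detector. Could Rh4 fluorescence leak into the Rh3 channel, or could signal from the underlying R8 be assigned to R7? Channel-by-channel imaging limits leakage, and equally bright ventral cells show that it is negligible at these settings. The R8 cells in these ommatidia express Rh5 or Rh6 and are dark here. The Rh3-expressing R8 cells of the dorsal rim form only a narrow marginal band, which cannot account for a third of the eye.

I would therefore read this as real, regional co-expression. Ventral R7 cells follow the usual rule, with about 30% pale cells containing Rh3 and 70% yellow cells containing Rh4. In the dorsal third, pale cells remain Rh3-only, while most yellow cells add Rh3 without losing Rh4. This fits dorsal Iroquois-complex activity permitting Rh3 expression in yellow R7 cells, although her staining does not test that mechanism. She should conclude that one rhodopsin per R7 holds ventrally but has a systematic dorsal exception.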